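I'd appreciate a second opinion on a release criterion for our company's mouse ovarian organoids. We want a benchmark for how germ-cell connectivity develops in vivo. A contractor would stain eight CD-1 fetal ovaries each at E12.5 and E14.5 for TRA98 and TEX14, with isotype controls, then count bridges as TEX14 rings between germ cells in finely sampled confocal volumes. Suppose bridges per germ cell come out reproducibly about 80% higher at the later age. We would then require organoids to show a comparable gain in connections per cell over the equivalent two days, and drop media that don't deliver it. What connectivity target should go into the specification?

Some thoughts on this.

I would start with what an 80% rise could mean physically. Bridges come from incomplete divisions, so a cyst of n cells has n minus one bridges, and bridges per cell stay below one. Pairs give 0.5, four-cell cysts 0.75 and eight-cell cysts 0.875. Your gain therefore needs an E12.5 value below about 0.56, meaning mostly pairs or many single cells. That is possible, but cysts are already forming by then, and fragmentation works against later gains, so I wonder whether the early count would be too low.

Fine confocal sampling limits missed rings between planes, eight ovaries per age should handle ordinary variation, and TRA98 should identify germ cells at both ages. Isotype controls address nonspecific staining, but cannot reveal a real bridge that carries too little TEX14 to score.

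That gap matters because the two ages differ in cell state. At E12.5 the germ cells are dividing, whereas by E14.5 many have entered meiosis. TEX14 is recruited as a midbody is converted into a stable bridge, so young connections may be faint or not yet ring shaped, while older ones are easier to recognize. The count could then rise reproducibly with little change in actual connectivity. I consider this a substantial risk, though I cannot say how much of the gain it would explain. You could end up selecting media for TEX14 accumulation or meiotic timing and discarding ones that connect cells perfectly well.

I would put no numerical connectivity gain in the specification yet, and would record the 80% only as an increase in detectable TEX14 rings. Before dropping any media, measure connections at both ages independently of TEX14, for example by serial electron microscopy on a subset, and set the target from that result.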